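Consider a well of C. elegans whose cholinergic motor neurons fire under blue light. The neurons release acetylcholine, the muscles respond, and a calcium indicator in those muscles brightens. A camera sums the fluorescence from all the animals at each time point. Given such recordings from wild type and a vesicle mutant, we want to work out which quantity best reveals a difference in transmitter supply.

Equating matching peaks with matching release can miss a severe defect. As a rough model, write the offset-corrected signal as ΔF(t) ≈ g × r(t), where g is muscle gain and r is release, smoothed over time. Loading or priming defects lower r, but g probably rises, so the peak can stay unchanged. Dividing by the peak cancels a constant gain: N(t) = ΔF(t)/ΔF(peak) ≈ r(t)/r(peak). A limited vesicle supply should make this ratio fall sooner. Therefore, stimulate for 120 seconds and compare mean late N(t), initially over 90–120 seconds, with wild type, checking the separation on known controls.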